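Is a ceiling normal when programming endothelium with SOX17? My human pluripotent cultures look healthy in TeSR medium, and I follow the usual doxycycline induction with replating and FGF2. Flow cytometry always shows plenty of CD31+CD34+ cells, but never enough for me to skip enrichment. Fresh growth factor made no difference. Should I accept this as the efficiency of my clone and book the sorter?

**Accepted answer:** Try E8 before blaming the clone. Healthy colonies do not guarantee efficient conversion, and all your runs share the same maintenance medium, so repeating them cannot reveal its effect. Adapting cells to albumin-free E8 can be worth about thirty points of purity, which may make sorting unnecessary. Albumin is one possible explanation, although the formulations differ in other ways too.

Give the undifferentiated cells multiple passages in E8. Three is a practical first choice. Then replace it with Advanced DMEM/F12 plus GlutaMAX, ascorbic acid and no less than 500 ng/mL doxycycline, keeping the inducer on for four to five days at minimum. Split to a lower density on day 2 and include FGF2 at 25–50 ng/mL until collection. Going higher is unlikely to help.

Read CD31/CD34 and VE-cadherin between days 5 and 8, with controls that omit doxycycline or FGF2. Put your TeSR cells through the same schedule as well. This effect is documented only narrowly, and some lines convert fairly well anyway, so let that pairing decide whether you need the sorter.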